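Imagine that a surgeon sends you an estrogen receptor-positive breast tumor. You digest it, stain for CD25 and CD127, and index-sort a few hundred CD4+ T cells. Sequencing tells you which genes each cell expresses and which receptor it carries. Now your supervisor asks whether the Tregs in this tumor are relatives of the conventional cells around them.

Draw three gates: CD25-negative, CD25+CD127-low and CD25+CD127+. Your blood training says that last group is conventional. Here, despite their CD127, they can look like activated Tregs and carry many of the same clones. Call them conventional, and you may manufacture the very kinship you are testing. The evidence is still slim, so check whether their FOXP3, CCR8, LAYN and CTLA4 levels match this tumor's Tregs or its CD25-negative cells. Then measure clone sharing for all three pairs, and show your supervisor which population the Tregs actually share with.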